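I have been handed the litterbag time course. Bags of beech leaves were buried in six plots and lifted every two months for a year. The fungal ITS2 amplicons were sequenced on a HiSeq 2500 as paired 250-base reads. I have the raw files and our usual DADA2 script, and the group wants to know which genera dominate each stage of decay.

Each date brings different fungi, and in some taxa read quality collapses midway. Those reads fail filtering or merging, so our script could erase a stage's dominant genus. Relaxing maxEE would leave the bad tails obstructing merging.

After removing primers, I'll run every sample through paired-end Trimmomatic with SLIDINGWINDOW:5:20, cutting each read where its own quality fails. Then I'll filter the surviving pairs with truncLen=0, denoise and merge. How widely this happens across platforms is unknown, so I'll compare retention and genus counts with and without trimming, checking that long amplicons still merge.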